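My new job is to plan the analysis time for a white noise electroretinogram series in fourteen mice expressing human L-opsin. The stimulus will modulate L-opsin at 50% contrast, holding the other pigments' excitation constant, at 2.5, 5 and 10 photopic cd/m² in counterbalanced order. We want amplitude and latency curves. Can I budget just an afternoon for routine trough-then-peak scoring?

Anaesthetic drift comes to mind first, but counterbalancing stops it posing as a luminance effect.

I'm also trusting one search pattern at every level, and a response that flipped would have its peak scored as a trough. In these mice, at these very luminances, rhodopsin isolation can produce an inverted cone-like trace of almost full size. Reports conflict, so a rod series would need its polarity checked and any inverted levels reported apart.

That requires rhodopsin to be the modulated pigment, though, and ours is held steady. We're driving the cones directly, which gives the ordinary trough followed by a peak. I'll budget the afternoon and score all three levels as usual.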